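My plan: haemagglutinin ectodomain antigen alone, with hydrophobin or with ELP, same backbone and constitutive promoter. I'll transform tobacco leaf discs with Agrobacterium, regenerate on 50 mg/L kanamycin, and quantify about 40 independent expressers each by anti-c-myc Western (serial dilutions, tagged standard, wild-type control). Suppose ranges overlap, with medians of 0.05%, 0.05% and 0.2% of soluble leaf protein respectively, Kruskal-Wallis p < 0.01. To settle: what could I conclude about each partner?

Each transformant has its own insertion sites and copy number, so lines carrying one construct can easily differ tenfold. Could lucky insertions explain the ELP result? With three or four lines they could, but about 40 independent events per construct sample that variation well, and backbone, promoter and selection are shared. Overlapping ranges are expected and do not undermine a fourfold shift in the median.

Kruskal-Wallis only establishes that the groups differ somewhere, so I'll follow it with Dunn's comparisons against the unfused antigen and bootstrap intervals for the ratios of medians. I'll express amounts as antigen equivalents from the c-myc signal, so that the partner's own mass isn't counted as yield.

Assuming the pairwise test agrees, as those medians suggest it will, I can conclude that ELP fusion raises typical accumulation of this antigen about fourfold among expressing lines, from 0.05% to 0.2% of soluble leaf protein. Hydrophobin gives no detectable improvement, with the interval showing how large a modest effect could remain. These are steady-state amounts, so they don't distinguish greater synthesis from slower breakdown.

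ELP is the partner to take forward for yield, starting with the highest-expressing lines.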